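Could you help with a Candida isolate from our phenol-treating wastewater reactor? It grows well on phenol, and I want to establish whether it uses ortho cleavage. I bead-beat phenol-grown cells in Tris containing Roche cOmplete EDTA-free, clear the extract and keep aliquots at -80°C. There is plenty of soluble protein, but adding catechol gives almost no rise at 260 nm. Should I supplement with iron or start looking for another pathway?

Make a new extract without the protease inhibitor tablet first. That product can remove over nine-tenths of a yeast catechol 1,2-dioxygenase's activity, even though it lacks EDTA. Freezing can also inactivate the enzyme, so your aliquots cannot rule out ortho cleavage. These warnings rest on a single yeast enzyme, and this plan will show whether the tablet affects yours.

1. Harvest a fresh phenol-grown culture and divide the pellet. Break both portions cold near pH 7.5, giving only one your usual cocktail dose. Keep EDTA out of both.
2. Clear the extracts and measure them promptly, unfrozen. A day in the refrigerator may cost about half the activity.
3. Record absorbance at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Run a known-active enzyme too. As your isolate has no empty-vector counterpart, measure background with blanks lacking extract or catechol.
4. Subtract background, then calculate U/mL as (absorbance change per minute × assay volume) / (16.8 × path length in cm × extract volume), with both volumes in mL.
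5. Dose some of the tablet-free extract with cocktail, reproducing your earlier concentration and contact time. Read it beside an untreated portion held equally long.

If activity emerges without the tablet and drops when you put it back, you have confirmed interference and have evidence for ortho cleavage. Drop the tablet from your protocol. Don't depend on desalting the frozen stocks, since recovery is uncertain. Should protein degradation become apparent, check single inhibitors in the same way.

Only if the fresh, untreated extract is also inactive would I pursue iron loading or other substrates and pathways. Extra iron need not help an enzyme that is already loaded, and 1 mM ferrous sulfate may roughly halve its rate.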